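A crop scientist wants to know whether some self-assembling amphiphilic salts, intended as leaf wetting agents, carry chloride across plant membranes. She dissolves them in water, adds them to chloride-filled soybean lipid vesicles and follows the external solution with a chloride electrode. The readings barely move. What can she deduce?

Efflux requires both reaching the membrane and moving ions across it. A flat trace therefore cannot distinguish failed delivery from inability to transport, and such salts can be silent from water yet active from DMSO. It follows that she should retest from 5 mM stocks in neat DMSO, added directly alongside matched blanks, and make that her default. Mostly aqueous stocks can work in pH-gradient assays, for unknown reasons, and laboratories' results differ. She should therefore compare solvents at one dose on one vesicle batch, reporting stock solvent and concentration.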